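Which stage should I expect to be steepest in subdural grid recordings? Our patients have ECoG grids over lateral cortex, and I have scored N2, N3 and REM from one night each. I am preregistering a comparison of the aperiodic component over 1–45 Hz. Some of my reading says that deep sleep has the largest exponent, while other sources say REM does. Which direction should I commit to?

Commit to neither. The N3 answer comes from broadband straight lines, and the REM answer usually comes from lines over 30–45 Hz. Grids record intracranially, so your spectra will probably have a bend, and neither answer predicts the exponent once you account for it.

Use log10 P(f) = b − log10(k + f^χ) with peaks on top, and register the knee frequency, k^(1/χ), as your primary outcome. Your directional hypothesis is that it is lower in N3 than in N2 and REM. Don't count on separating those last two. A lower knee is enough to make a broadband line steeper, which largely explains N3's reputation.

For χ, predict little difference among the three stages and state an equivalence margin now. The support for that prediction is exploratory, and a nonsignificant difference would not confirm it.

Also promise to inspect the log-log plots, compare BIC with a k = 0 fit in each stage, flag knees outside your band, and check the slope below the knee. Publish both models' exponents so readers can reconcile them.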